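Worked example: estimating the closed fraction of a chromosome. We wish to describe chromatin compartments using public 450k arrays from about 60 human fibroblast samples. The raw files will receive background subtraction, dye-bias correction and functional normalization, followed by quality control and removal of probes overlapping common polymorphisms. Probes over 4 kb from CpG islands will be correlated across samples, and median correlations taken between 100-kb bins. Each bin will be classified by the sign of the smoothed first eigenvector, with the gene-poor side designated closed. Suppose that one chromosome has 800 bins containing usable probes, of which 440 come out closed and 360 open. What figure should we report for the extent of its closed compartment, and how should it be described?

The arithmetic is 440/800, or 55%, and the question is whether any step changes what that fraction means.

Bisulfite treatment reads hydroxymethylcytosine as methylcytosine, and variable conversion can add shared technical variation. To reclassify many bins, these effects would have to rival the coordinated methylation differences across large domains. Hydroxymethylation is scarce in cultured fibroblasts, while quality control and control-probe normalization limit conversion effects and generally preserve broad biological differences. The chemistry is therefore unlikely to alter the result much.

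The array and probe filters also determine which bins are counted. Bins without usable probes tend to be repetitive or gene-poor and are probably disproportionately closed. This leaves the fraction among measured bins intact but limits extrapolation. If, for illustration, the chromosome had another 100 unmeasured bins, its overall closed fraction could lie between 49% and 60%, probably towards the upper end.

Finally, smoothing can absorb small domains, and the position of zero depends on how the matrix or eigenvector was centred. Bins near zero may consequently switch class, with every eight net switches moving the result by one percentage point. Broad, well-separated domains should keep their labels, so this argues for stating the convention and avoiding emphasis on the slight majority, without invalidating the estimate.

The figure to report is 55% of assessable bins, or 44 Mb of the 80 Mb assessed. A suitable description is: "Of 800 100-kb bins with usable probes, 440 (55%) were assigned to the closed compartment by the sign of the smoothed first eigenvector of methylation correlations across fibroblast samples." This is an inferred, population-level classification, and bins without probes should be listed as unclassified.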